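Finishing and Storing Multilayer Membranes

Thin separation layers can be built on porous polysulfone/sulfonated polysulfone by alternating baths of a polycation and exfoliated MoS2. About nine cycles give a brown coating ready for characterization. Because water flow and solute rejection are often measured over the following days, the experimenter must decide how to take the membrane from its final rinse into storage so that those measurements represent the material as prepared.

The customary choice is to keep the membrane continuously wet, but this can let part of the coating peel away. Opposite charges alone may be insufficient to anchor a fresh film.

Instead, dry the rinsed membrane for 10 minutes at 60 °C before submerging it. This is thought to tighten contact at the interface. The drying must remain partial, because removing all the water collapses the support's pores.

The penalty depends on the polycation. Cationic nanosheets similar in size to the MoS2 limit restacking, so about four fifths of the permeability remains. With free PDDA, a little over half remains.

These conditions rest on visual evidence from one support type and are only a starting point for others. Verify them by soaking dried and undried specimens and looking for bare areas. Measure volume/(area × time × pressure), including uncoated controls, to separate support losses from coating losses. Confirm integrity through steady-state rejection of a neutral solute before and after storage. Do not apply the treatment to spacer-free, vacuum-filtered MoS2, which restacks permanently.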